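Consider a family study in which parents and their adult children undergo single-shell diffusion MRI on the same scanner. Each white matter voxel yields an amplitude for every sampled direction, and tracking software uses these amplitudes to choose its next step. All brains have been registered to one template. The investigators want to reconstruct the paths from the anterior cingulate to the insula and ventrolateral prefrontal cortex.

Each deep frontal voxel mixes large anterior–posterior bundles with sparse lateral fibers. Step probability rises with amplitude F, so streamlines follow the large bundles and miss lateral targets.

For each aligned voxel and direction, let μ and σ be the across-person mean and standard deviation. Then F′ = F/σ has mean μ/σ, which measures consistency. A weak lateral direction therefore gains whenever its σ is smaller than its competitor's.

Apply this division only in the crossing region, then retrack unchanged. Consistency does not prove anatomy, and multi-tissue deconvolution is untested, so compare with tracer routes and uncorrected tracking.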